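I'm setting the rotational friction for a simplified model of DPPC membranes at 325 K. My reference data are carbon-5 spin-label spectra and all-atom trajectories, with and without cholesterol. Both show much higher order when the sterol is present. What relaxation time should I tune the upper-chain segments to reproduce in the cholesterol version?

In simulated fluid DPPC, cholesterol strongly orders upper-chain segments yet hardly alters their effective time, although the nitroxide slows about twofold. A fixed-diffusion cone model wrongly predicts faster relaxation, so set two independent targets.

Let u be the unit cross product of the host's carbon-5 C–H bonds. Fit its second-rank orientational autocorrelation, through the plateau, to S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)]. Tune confinement to S and friction to wτ1 + (1 − w)τ2. Other labs report mixed results, so verify both compositions against NMR relaxation.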